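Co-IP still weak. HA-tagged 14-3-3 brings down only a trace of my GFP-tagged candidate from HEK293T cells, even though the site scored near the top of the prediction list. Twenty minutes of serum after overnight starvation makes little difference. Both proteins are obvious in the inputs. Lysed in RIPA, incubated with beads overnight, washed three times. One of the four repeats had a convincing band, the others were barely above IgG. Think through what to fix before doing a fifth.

I'd fix the lysis first. RIPA can disrupt 14-3-3 complexes, and an overnight incubation gives phosphatases time to remove the site, which could explain the one good repeat.

- I'll lyse cold in 50 mM Tris pH 7.5, 150 mM NaCl and 0.5% NP-40, with fresh protease inhibitors, 50 mM NaF and a PP1/PP2A inhibitor such as microcystin. Then I'll bind for two hours and wash quickly three times.
- The site may barely be phosphorylated, and serum may not activate its kinase. I'll add a dish treated with 50 nM calyculin A for 15 minutes, collecting any detached cells, and check the serum response with phospho-Akt.
- The prediction may be wrong, so I'll check PhosphoSitePlus and whether the site is exposed, and include the alanine mutant if available.

The fifth run needs GFP alone as a negative control and a blot for endogenous RAF1 as a positive. If RAF1 fails, the IP is still at fault. If the candidate appears only with calyculin, phosphorylation is probably limiting.

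If it stays weak, I'll reverse the IP with GFP nanobody beads and blot for endogenous 14-3-3, which covers other isoforms. If that is also negative with calyculin and working controls, I'll move to the next candidate.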